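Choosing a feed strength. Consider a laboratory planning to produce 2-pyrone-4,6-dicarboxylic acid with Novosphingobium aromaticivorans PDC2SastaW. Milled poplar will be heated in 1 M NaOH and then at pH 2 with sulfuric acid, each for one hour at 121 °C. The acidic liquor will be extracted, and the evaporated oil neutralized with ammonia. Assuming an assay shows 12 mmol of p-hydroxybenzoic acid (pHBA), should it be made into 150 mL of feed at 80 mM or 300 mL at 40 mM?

The weaker feed is the better starting point. Pure pHBA needs one equivalent of ammonia, but this oil can need about four, probably because co-extracted acids also consume base. The two feeds could thus contain roughly 320 and 160 mM ammonium. Oil-derived feed near 80 mM pHBA can convert poorly, and step feeding alone may not rescue it. The evidence is limited and does not distinguish ammonium from organic inhibitors as the cause.

Record the moles of ammonia used, and divide by moles of pHBA for the ratio. Then calculate the absolute load by adding the ammonium from delivered feed, medium and pH control and dividing by culture volume. About 100 mM is a rough warning level for this organism, and even a low-ratio feed can exceed it. Test a few dilutions against pure substrate before committing the batch.

Where the cause matters, compare extract, pure pHBA, and pure pHBA with matched ammonium salt in small buffered cultures below 20 mM substrate. Reduce ammonium if the extract and salt control fail alike, and target organics if only the extract fails.

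A different workup lowers the ratio to about one with similar pHBA recovery. Bring the liquor to pH 5.5 with 1 M NaOH before extracting with ethyl acetate. Back-extract 1500–1700 mL of the solvent with twenty 200 mL portions of water, never letting the solvent fall below 500 mL. Concentrate the combined 4000 mL of water to 220 mL, neutralize with ammonium hydroxide and dilute into medium. A workable composition is 44.3 mM pHBA with 50 mM glucose. Add it in steps at pH 7, keeping reactor pHBA under about 20 mM.

Such feed can convert almost completely, but the procedure is laborious and leaves some acetate. Its success may owe most to the lower concentration, and neither superiority at equal strength nor success at higher strength is established.

Begin, therefore, with the 40 mM option and its dilutions. Keep the oil route if it matches pure substrate or gives enough product when diluted, and otherwise try the pH 5.5 route.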